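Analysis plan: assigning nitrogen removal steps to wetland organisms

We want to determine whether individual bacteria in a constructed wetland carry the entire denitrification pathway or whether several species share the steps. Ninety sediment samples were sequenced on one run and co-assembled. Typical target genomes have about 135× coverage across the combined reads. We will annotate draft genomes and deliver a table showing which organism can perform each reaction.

A table built from default coverage-based bins could show shared labor where one genome was split, or a complete pathway where two were merged. Each sample contributes only about 1.5×, and noise and pseudocounts distort log coverage near zero. We will therefore bin on raw counts, which turns the 90 samples into an advantage.

1. For contigs over 1 kb, we will count reads x_ij from contig i in sample j.
2. We will seed K clusters by hierarchically clustering the top 20% of contigs by read count, using cosine distance.
3. We will fit a multinomial mixture, computing memberships q_ik ∝ π_k ∏_j a_kj^x_ij in log space, weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each and iterating to convergence.
4. We will choose K to minimize −2 log L + 91K log N, for likelihood L and N contigs, and give each contig its likeliest bin.

Pathways will be scored only after single-copy gene and taxonomy checks, since strains and proportionally varying species may remain merged. Support for this approach is mixed, so we will first test it against CONCOCT on simulated sediment at our depth.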